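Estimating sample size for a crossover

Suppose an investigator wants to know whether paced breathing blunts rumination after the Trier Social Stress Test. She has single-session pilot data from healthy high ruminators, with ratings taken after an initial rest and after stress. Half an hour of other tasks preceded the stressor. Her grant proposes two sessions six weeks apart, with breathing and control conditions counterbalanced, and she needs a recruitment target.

Rumination responses to a first social stressor may not recur at a second, even when pulse, perceived stress and negative mood rise again. Reliable increases over an early baseline can dwindle from a large minority to almost nobody, and roughly a third of high ruminators may finish reliably lower. Merely scaling down the pilot effect therefore risks overstating power.

Those lower scores need not mean reversal, because rumination can subside before the stressor starts. The investigator should pilot both sessions, keeping the resting rating and adding another immediately before stress. She should then examine change from each baseline at each session. This matters because the evidence comes mainly from healthy young women, and the early decline is unconfirmed for second sessions alone.

Next, she should simulate trials with second-session reliable increases over the early baseline ranging from zero to about one in eight, including zero and negative mean changes. Power is the fraction of simulated trials detecting the treatment effect. Since counterbalancing cannot restore an absent response, she should preferably budget for parallel groups stressed once.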